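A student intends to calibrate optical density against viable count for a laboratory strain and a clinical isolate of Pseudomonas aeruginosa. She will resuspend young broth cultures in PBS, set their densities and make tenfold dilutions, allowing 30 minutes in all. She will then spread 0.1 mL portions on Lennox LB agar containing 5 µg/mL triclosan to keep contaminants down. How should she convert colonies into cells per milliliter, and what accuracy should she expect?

Most people would divide the colony count by the volume plated and the dilution, trusting a resistant organism to grow fully. Following the cells onto the plate shows where that fails.

1. Let N be the concentration of cells able to form colonies on plain LB agar. Plating a volume v at dilution fraction d delivers N × v × d of them.
2. Let r be the fraction that form colonies after the actual handling, on the actual agar. The expected count is C = N × v × d × r.
3. The usual estimate, C/(v × d), therefore equals N × r. It is correct only when r is 1.
4. After about 30 minutes in PBS, r on LB-triclosan agar is roughly 0.2 to 0.75, depending on strain. The missing cells still grow on triclosan-free agar. Why the combination has this effect is unknown, and the algebra needs no mechanism. For every 100 colonies she should get, she can expect about 20 to 75.
5. For strains A and B, the measured ratio is (N_A/N_B) × (r_A/r_B). Unequal recoveries do not cancel, so identical suspensions could appear severalfold apart. Extra plates reduce scatter but leave this bias intact, and no single correction factor suits all strains.
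6. The solution is to bring r close to 1. Vogel–Bonner minimal (VBM) agar without triclosan does so for PBS-handled cultures. Using LB broth for resuspension, density adjustment and every dilution also does so for pure cultures on triclosan, provided she works quickly enough that growth does not raise N.

Her simplest course is to keep the PBS, spread 0.1 mL of each dilution on VBM, and calculate N = C/(0.1 mL × d). She should build each strain's calibration from those values.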